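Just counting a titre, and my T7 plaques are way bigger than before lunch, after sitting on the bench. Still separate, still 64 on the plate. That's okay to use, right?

Yes, use the 64. T7 plaques keep expanding at room temperature, even on a mature lawn, and the titre depends only on their number. Yours are still separate and in a good counting range.

Divide 64 by the volume plated in mL and multiply by the dilution factor to get PFU/mL. Count any remaining plates now, or refrigerate them, before their plaques merge.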